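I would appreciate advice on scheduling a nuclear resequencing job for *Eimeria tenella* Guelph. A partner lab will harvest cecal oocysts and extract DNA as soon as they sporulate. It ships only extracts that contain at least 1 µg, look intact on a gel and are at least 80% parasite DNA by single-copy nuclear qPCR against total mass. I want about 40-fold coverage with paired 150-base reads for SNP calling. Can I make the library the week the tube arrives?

Yes, you can. The usual worry with recently harvested cecal oocysts is that a good DNA yield can conceal a very small parasite share. Extraction straight after sporulation can then give about a tenth of the nuclear depth available at five weeks. For an untested batch, I would ask for five weeks in 2% w/v potassium dichromate, with agitation at 21 °C, before extraction.

Your partner's shipping requirement removes that worry. Any tube you receive will already have been shown to hold mostly parasite DNA by a nuclear assay, so it is ready for sequencing regardless of the oocysts' age.

1. On arrival, match the tube to its quality record and measure the concentration as you would for any submission.
2. Prepare a standard short-read library, using the input and fragment size recommended for your kit.
3. Calculate the order as read pairs = target depth × genome length ÷ (bases per pair × parasite fraction). For 40-fold coverage of roughly 55 Mb, with 300 bases per pair and a fraction of 0.8, that comes to a little over 9 million pairs.
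4. Raise the order to about 14 million pairs to allow for trimming, duplicates, overlapping mates and imprecision in the qPCR estimate.
5. Trim the reads, align them to the *E. tenella* reference and mark duplicates. Summarize nuclear depth separately from the organelle genomes, whose multiple copies give them higher coverage.
6. Call SNPs with your normal filters for depth, base quality and mapping quality. Treat poorly covered or repetitive positions as uncalled.

There is no need to ask the partner lab to store the oocysts or change its extraction. Reserve the sequencing slot and make the library in the week of delivery.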